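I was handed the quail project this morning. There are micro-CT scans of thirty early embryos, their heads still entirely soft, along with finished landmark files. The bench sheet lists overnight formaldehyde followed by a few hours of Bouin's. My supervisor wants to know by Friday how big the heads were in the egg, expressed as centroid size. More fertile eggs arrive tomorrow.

My instinct is to allow 10–20% for shrinkage, but embryonic mouse heads can lose slightly more than a quarter of their linear size in Bouin's. I'll pencil in fresh size = scanned size/0.735.

Quail may differ, and labs disagree anyway. I'll photograph stage-matched embryos under liquid, identically posed before and after processing, and replace 0.735 with the fraction of centroid size they keep.

Should we move to formaldehyde plus glutaraldehyde? I'd expect only about 2–8% loss, but I'd still need to test whether shape survives a scan in air.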